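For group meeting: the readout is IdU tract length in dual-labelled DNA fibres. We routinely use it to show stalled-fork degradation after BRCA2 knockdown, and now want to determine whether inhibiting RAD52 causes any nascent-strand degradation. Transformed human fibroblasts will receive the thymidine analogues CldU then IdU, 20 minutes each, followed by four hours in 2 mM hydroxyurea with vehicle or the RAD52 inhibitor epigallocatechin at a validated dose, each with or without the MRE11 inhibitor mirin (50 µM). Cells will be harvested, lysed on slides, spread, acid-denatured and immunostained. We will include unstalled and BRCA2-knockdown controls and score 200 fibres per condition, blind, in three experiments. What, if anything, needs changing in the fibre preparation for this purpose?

Your BRCA2 result shows that the preparation detects the kind of degradation that BRCA2 loss causes. Asking whether RAD52 inhibition causes any degradation is more demanding, because an unchanged tract must then mean that nothing was lost.

The analogues and hydroxyurea can stress cells, but they are matched across the stalled conditions. Epigallocatechin and mirin arrive after labelling, so neither can shorten tracts by slowing synthesis during the pulses. Epigallocatechin can generate peroxide in medium, which bears on attributing a positive result to RAD52, but your validated dose and unstalled controls help there, and it would not call for different fibre preparation. Acid denaturation and staining are also shared, and already reveal shortened tracts in your hands.

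That leaves lysis and spreading, and what a single fibre actually contains. Each fork produces two labelled daughter duplexes, one carrying the nascent leading strand and the other the nascent lagging strand. Brief detergent lysis on a slide releases DNA without digesting protein, and the sisters can stay together and be drawn out as one unresolved fibre. You then see their IdU signals superimposed.

If both nascent strands are degraded, that fibre shortens. If only one is degraded, its intact sister still marks the full length, so the tract may be dimmer but is no shorter. Your BRCA2 control can work perfectly through loss of both strands while leaving this blind spot untested. Mirin cannot reveal rescue of an invisible loss, and scoring more fibres will not help. We don't know whether RAD52 inhibition causes strand-selective loss, but the two arms of a stalled fork differ structurally, and nothing here excludes it.

The sisters therefore need to be separated. I would replace on-slide lysis and spreading with thorough proteinase K digestion in agarose plugs followed by combing, keeping your treatments and controls. When scoring, examine the distribution of IdU lengths as well as the median, because loss from one strand should give a shortened population alongside a full-length one.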